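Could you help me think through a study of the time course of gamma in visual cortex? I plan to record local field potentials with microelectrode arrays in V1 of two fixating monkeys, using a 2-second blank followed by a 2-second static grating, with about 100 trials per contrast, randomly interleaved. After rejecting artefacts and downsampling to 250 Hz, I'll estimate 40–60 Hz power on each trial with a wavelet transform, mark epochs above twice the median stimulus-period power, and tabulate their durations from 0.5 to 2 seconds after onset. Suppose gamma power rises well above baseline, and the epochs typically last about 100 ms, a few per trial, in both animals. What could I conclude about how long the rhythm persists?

You could conclude that the grating increases gamma power, but not that the rhythm lasts only about 100 ms. You would be timing power peaks, and the oscillation may continue between them.

Your threshold comes from the stimulus period itself, when gamma is already elevated. A perfectly steady rhythm would never cross twice its own median, while a continuous rhythm with fluctuating amplitude, or with added noise, would cross it briefly and repeatedly. Even narrowband noise spends roughly a quarter of its time above that level. The length of those excursions depends largely on the signal's bandwidth and the wavelet's smoothing, and 100 ms is quite ordinary for either. Both monkeys share the analysis, so their agreement doesn't resolve this.

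To measure persistence, check whether power between epochs falls to blank-period levels and whether phase stays predictable across the gaps. Then add synthetic bursts of known lengths, including sustained oscillations, to your blank recordings and run the same analysis. If long and short inputs both return about 100 ms, the method is setting that number.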